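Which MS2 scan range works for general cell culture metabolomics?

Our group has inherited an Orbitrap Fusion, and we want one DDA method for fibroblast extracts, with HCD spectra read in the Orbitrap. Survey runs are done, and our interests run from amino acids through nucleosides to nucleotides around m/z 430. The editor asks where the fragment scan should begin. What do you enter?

Best answer: Most people enter 50, since it keeps small fragments and works on a Q Exactive. A Fusion, though, poorly detects HCD fragments past roughly fivefold that number, so spectra suffer for precursors over about 250. Enter 85 instead, giving useful signal to approximately 425. You will lose amino acid fragments at 70, 72 and 84, so give small precursors their own scan from 50. Results vary among labs, so try AMP at both values with everything else identical, and see whether its surviving precursor at 348 strengthens.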